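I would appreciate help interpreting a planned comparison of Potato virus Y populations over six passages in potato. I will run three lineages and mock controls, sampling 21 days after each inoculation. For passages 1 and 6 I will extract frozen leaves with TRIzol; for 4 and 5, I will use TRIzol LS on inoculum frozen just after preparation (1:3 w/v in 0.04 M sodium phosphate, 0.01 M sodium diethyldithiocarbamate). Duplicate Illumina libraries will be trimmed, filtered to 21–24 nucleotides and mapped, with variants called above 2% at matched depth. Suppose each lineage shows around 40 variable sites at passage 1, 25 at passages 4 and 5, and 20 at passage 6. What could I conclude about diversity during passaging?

Your reads begin as viral RNA that the plant has diced into small RNAs, so they sample the population exposed to silencing over the infection. In frozen leaves ground into TRIzol, that pool is preserved almost immediately. In inoculum, it first spends time in sap, where diethyldithiocarbamate limits oxidation but does not reliably stop RNases. Unprotected small RNAs can be lost, some material stays with any discarded debris, and longer viral RNA can break into 21–24 nt pieces that pass your filter.

That could shift which molecules and genome regions are represented at passages 4 and 5. Prompt freezing limits the damage, and the fragments still come from the same infection, so degradation should affect coverage more than allele frequencies. It could move several borderline sites across 2%, which matters for 25 versus 20. It cannot explain 40 versus 20, because passages 1 and 6 were prepared alike. A sharp 21–22 nt peak with reads from both strands in the inoculum libraries would be reassuring, whereas a broad, mostly positive-strand distribution would indicate breakdown.

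Further along, ligation and amplification favour some sequences, and mapping can discard reads carrying mismatches. These biases are largely shared across passages, and 2% is well above ordinary sequencing error at well-covered sites. They are unlikely to halve the count in all three lineages, particularly if you compare positions adequately covered throughout and update the reference when the consensus changes.

You could conclude that the number of sites variable above 2% roughly halved between passages 1 and 6 in every lineage. Passages 4 and 5 are consistent with that decline, but I would not interpret the final step from 25 to 20 without extracting some leaves both ways. The counts alone cannot distinguish bottlenecks from selection, and fewer sites need not mean lower nucleotide diversity if the survivors reach intermediate frequencies, so calculate that from the frequencies too.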